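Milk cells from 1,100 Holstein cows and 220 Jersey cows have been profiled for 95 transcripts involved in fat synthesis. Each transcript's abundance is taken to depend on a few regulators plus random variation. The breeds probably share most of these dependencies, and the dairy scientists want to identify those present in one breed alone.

An edge's detection frequency across refitted resamples grows with its strength and with sample size. Weak shared edges therefore favor Holsteins.

Define a difference score as frequency in the target breed minus frequency in the other. Real differences need a high first term.

With Holsteins as target, downsampling depresses that term, typically outweighing the bias removed. Hence bootstrap both breeds at full size and use f(Holstein) − f(Jersey).

With Jerseys as target, downsampling Holsteins touches only the second term, tending to lower it. Hence use f(Jersey bootstrap) − f(220 Holsteins, repeatedly drawn without replacement).

This argument is heuristic, so verify it by simulation.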